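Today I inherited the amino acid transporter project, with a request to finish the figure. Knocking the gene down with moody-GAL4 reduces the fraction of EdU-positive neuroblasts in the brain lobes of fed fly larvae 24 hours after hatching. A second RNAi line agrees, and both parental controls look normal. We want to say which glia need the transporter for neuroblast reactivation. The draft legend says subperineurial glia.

Before I keep that legend, I need to know where the RNAi was expressed. In lobes this young, moody-GAL4 reaches most subperineurial glia and nearly half the neuropil glia, which means about 15 extra cells per hemisphere. Both hairpins went into those cells, so their agreement cannot settle the location. That pattern is thinly documented, and I should see it in our stock.

I'll cross the driver to UAS-histone-RFP, keep the food, temperature and age the same, and image whole hemispheres stained for Repo. With the red channel hidden, I'll call each glial nucleus surface, cortex or neuropil, using morphology to pick out the subperineurial ones. Then I'll work out what fraction of each subtype is red, and what fraction of all red nuclei is subperineurial.

If neuropil labeling is substantial, the legend becomes "required in moody-GAL4-expressing cells, including subperineurial glia and some neuropil glia." Either group could be responsible. To say more, I need the EdU defect to persist with a verified driver that spares neuropil glia.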